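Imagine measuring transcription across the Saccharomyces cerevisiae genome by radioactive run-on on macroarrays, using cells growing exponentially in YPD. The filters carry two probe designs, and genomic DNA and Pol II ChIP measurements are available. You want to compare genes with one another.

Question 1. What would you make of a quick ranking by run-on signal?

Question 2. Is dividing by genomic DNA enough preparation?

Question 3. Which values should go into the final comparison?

Answer 1. It would place long genes too low relative to their polymerase occupancy, because run-on signal falls with ORF length more steeply than ChIP signal does.

Answer 2. No. The excess slope survives that division, so reading it as biology is unsafe.

Answer 3. Convert DNA-normalized run-on and ChIP to log2, then z-scores. Within each probe design, fit each assay against length by lowess (20% span). From each run-on z-score, subtract the run-on curve minus the ChIP curve at that gene's length. Compare genes on these corrected scores.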